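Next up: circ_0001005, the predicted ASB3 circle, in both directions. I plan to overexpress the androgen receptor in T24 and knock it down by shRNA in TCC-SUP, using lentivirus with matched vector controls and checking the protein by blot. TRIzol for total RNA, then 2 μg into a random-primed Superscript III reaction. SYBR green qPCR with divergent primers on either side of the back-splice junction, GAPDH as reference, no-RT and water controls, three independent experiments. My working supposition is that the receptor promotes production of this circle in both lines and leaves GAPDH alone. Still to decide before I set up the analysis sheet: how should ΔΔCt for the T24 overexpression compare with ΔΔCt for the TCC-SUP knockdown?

Let's put the definitions on the board first. We take ΔCt as the circle's Ct minus GAPDH's Ct, and ΔΔCt as the manipulated sample's ΔCt minus that of its own vector control. More circle means an earlier Ct, so an increase gives a negative ΔΔCt, and fold change is 2 to the power of minus ΔΔCt, assuming both assays amplify efficiently.

Now, could we be measuring linear ASB3 RNA? It shares the exons, but our divergent primers point away from each other on that template and only face each other across the back-splice junction. Random priming copies the circle without needing a poly(A) tail. A false signal would need mispriming, template switching or an unusual linear RNA carrying the same junction. To change our reading, that would have to supply a substantial share of the product and also follow receptor levels, and nothing here suggests it does. Because the circle is only predicted, sequencing the amplicon and checking RNase R resistance once is worthwhile, but neither concern changes the expected signs.

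Should the two effects be mirror images? We have no reason to expect that. The lines start with different receptor levels, and overexpression and knockdown change those levels by different amounts, so each needs its own calibrator.

On your supposition, we expect opposite signs. T24 overexpression should give a negative ΔΔCt and a fold change above one, while TCC-SUP knockdown should give a positive ΔΔCt and a fold change below one. For illustration, a doubling gives −1 and a halving gives +1. We can use the same formula for both lines, testing each against zero on the ΔΔCt scale, and expect the T24 value to be the lower one without requiring equal magnitudes.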